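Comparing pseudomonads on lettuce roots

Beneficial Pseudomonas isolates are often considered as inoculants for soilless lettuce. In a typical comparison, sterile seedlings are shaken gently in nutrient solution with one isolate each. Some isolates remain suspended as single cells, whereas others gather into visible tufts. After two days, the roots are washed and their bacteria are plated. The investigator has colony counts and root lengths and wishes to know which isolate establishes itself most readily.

A count from a washed root measures the bacteria that withstood washing. For an aggregating isolate, these may be a minority, since a bulky biofilm can slough off during handling. Further washing widens the error. Loose aggregates may also seed other roots, so an isolate with a modest count may excel at reaching new plants. That ability needs its own measurement.

Begin by colonizing two batches of at least six similar seedlings per isolate for 48 hours, with additional plants for imaging. Rinse all of them with two slow dips in fresh solution, however many tufts remain. Photograph the additional plants before and after this rinse. The images are essential for Pseudomonas, because the evidence for such losses comes from a single hydroponic Bacillus lineage and may not carry over.

Harvest one batch at once. Use the other as donors, moving each intact plant into fresh solution beside an identifiable sterile recipient, without other inoculum. Shake the pairs at about 90 rpm for 48 hours, then rinse and harvest the recipients.

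Sonicate each harvested root in 1 mL of saline until counts plateau, confirm by microscopy that the aggregates have separated, and plate dilutions. Express the result in colony-forming units (CFU):

CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

Order the isolates by mean log CFU/mm, once for the direct harvest and once for the recipients. An isolate that heads both orders is the natural choice. Where they diverge and the images show substantial sloughing, read the direct values as lower bounds and rely more on the recipients, remembering that these were rinsed too. Where little comes off, or firm attachment is the property sought, direct counts may be enough. Any benefit to the crop must be tested separately.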